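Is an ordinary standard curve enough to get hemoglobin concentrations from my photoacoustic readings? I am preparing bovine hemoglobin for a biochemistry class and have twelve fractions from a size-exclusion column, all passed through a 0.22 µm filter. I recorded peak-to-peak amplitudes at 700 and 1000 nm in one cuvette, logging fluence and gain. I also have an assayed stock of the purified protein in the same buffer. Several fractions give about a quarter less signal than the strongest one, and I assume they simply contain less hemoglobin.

Yes, a standard curve is appropriate. A weaker near-infrared signal can mislead you in concentrated red cell suspensions whose cells have lysed to different degrees. There, apparent hemoglobin roughly follows intact-cell hematocrit and can fall while the true total stays constant. Your fractions have been through a column and a 0.22 µm filter, and your standard is purified protein. None contains cells, so differences in lysis cannot contribute.

You can proceed in the usual way.

1. Dilute the assayed stock in column buffer to make at least five standards spanning your fractions, and include a buffer blank.

2. Measure replicates in the same cuvette, at the same position and temperature as the fractions. If the setup has moved since your first readings, measure the fractions again too.

3. Divide every amplitude by its incident fluence and linear gain. Correct for the blank at each wavelength, since water absorbs appreciably at 1000 nm, and make sure the fractions read clearly above it.

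4. Solve P = εHb·a + εHbO2·b at both wavelengths, where P is the corrected amplitude and the ε values are the extinction coefficients of deoxyhemoglobin and oxyhemoglobin. Take T = a + b. Using this sum allows for differences in oxygenation between tubes.

5. Fit T against the known concentrations. If the plot is straight, write it as T = m·c + k.

6. Calculate each fraction's concentration as c = (T − k)/m. Dilute and remeasure anything above the highest standard, then multiply by the dilution factor.

7. Report the mean and spread of the replicates, and multiply concentration by fraction volume if you want the yield.

A fraction whose T is lower by more than the replicate scatter can be read as having a lower hemoglobin concentration, just as you assumed.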